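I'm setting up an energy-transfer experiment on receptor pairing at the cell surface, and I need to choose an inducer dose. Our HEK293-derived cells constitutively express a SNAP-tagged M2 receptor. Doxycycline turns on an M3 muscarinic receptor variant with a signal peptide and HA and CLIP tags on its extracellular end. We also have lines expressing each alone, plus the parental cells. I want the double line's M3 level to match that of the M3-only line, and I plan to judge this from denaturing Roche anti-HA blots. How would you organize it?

What catches my eye is that your HA tag sits on the extracellular end of this particular M3 variant. In HEK293-derived cells, most of that receptor is mature and N-glycosylated, and Roche anti-HA fails to detect that form on denaturing blots. You would be matching a lesser, faster band, and two lines could agree on it while differing in mature receptor.

Use NEB's anti-SNAP antiserum for the blots, since it recognizes CLIP and shows both M3 forms. It will also detect your SNAP-tagged M2, so the plan has to allow for that.

1. Induce the double line across a range of doses and the M3-only line at your reference dose. Harvest M2-only and parental cells alongside them.
2. Warm the lysates to 60–65 °C in reducing sample buffer and blot with the antiserum. Ignore bands found in parental cells.
3. Compare the two single-receptor lanes. Locate mature M3 near 110 kDa and its faster form, and see whether any M2 band overlaps either. An overlapping band cannot be counted as M3 in the double line.
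4. If the M3 assignments are unclear, induce M3-only cells in the continuous presence of 6 µM tunicamycin, which blocks N-glycosylation, and look for the upper band to disappear.
5. If M2 runs clear of both bands, test their linearity by serial dilution. Provided that holds, try (mature + immature) / loading signal for total M3, subtracting background throughout. With overlap or nonlinear signals, skip the densitometry and rely on the next step.
6. Label equal numbers of intact cells with 10 nM CLIP-Lumi4Tb to obtain relative surface M3. Use M2-only cells as the background for the double line and parental cells for the M3-only line.

Your pairing experiment concerns receptors at the surface, so choose the doxycycline dose at which the two lines give matching surface CLIP signals.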